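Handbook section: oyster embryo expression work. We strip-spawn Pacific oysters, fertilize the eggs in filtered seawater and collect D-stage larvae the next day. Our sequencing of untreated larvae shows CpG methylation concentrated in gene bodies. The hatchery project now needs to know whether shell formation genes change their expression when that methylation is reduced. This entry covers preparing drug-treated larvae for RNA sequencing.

The usual approach borrows a mammalian drug, such as decitabine, and demands that methylation halve. However, cytidine analogs transfer unreliably to invertebrate embryos and can wreck development while barely demethylating.

1. Pilot several compounds beside matched solvent controls, including GSK-3484862 (about 5 µM) and zebularine (10, 25, 50 and 100 µM). Success elsewhere guarantees neither in oysters.
2. Score cleavage, gastrulation, survival and larval anatomy. Count disorganized embryos separately, because small but patterned larvae remain usable.
3. Run shallow enzymatic methyl sequencing, with conversion controls, on at least three crosses, because deformity does not prove demethylation. Calculate methylated CpG calls over all CpG calls, then control minus treated.
4. Take the lowest dose that reproducibly demethylates while preserving gastrulation and body plan. Demanding more favors toxic treatments.
5. Use about 8(s/d)² + 2 crosses for 80% power, where d is the observed loss and s is the standard deviation of paired differences. Small losses need more replication.
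6. Confirm global loss in the final samples, since scattered changes can escape regional tests.
7. Seek genetic confirmation, because toxicity also alters expression.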